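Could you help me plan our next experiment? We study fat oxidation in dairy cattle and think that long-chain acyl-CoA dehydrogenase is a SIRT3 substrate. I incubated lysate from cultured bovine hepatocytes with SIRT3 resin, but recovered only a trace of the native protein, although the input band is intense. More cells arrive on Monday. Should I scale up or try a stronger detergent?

Change how you culture Monday's cells first. Their SIRT3 may keep the dehydrogenase deacetylated, and that form can blot intensely while binding your resin poorly. Neither detergent nor inhibitor added during extraction restores lost acetyl groups.

Give half the cultures 10 mM nicotinamide for the final 24 hours and the remainder vehicle. Treat this as a starting dose, checking hepatocyte survival and prey acylation. Run both lysates on bait and tag-only resin without NAD⁺, normalizing each to its own input. Improved recovery would support your idea, pending a direct enzyme assay.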